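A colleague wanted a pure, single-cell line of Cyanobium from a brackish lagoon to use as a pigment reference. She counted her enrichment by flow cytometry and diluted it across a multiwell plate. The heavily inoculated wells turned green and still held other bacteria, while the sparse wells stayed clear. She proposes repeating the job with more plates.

Isolated picocyanobacteria often need chemical support from heterotrophs, so more wells may achieve little. She should embed live helper bacteria in soft agar, overlay a 0.2 µm filter, and immediately spot about one cell per drop. The drops must dry completely, stopping contaminants from swimming while helpers support growth from below. Colony counts matching the input would support single-cell origin. This approach comes from marine Synechococcus and Prochlorococcus, so she should check that undiluted Cyanobium spots grow, and test picked colonies for bacteria by broth and staining.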